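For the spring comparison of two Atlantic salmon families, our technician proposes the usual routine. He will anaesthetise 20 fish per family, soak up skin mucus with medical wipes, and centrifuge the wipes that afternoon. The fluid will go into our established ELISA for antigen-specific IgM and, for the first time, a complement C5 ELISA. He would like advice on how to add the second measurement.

Running the new assay on wipe fluid would understate C5, even with excellent IgM results. Wipes lower C5 in salmon mucus with no detectable loss of specific IgM, and gauze does the opposite.

He should divide several scraped samples and spin the portions with wipe, with gauze and without absorbent. Each protein's recovery is 100 × its concentration with absorbent / its control concentration. Gauze is the first candidate for C5, but needs comparing with wipes at matching sites on opposite sides of the same fish. If it passes both checks, he should add a separate gauze collection for C5 and retain wipes for IgM.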